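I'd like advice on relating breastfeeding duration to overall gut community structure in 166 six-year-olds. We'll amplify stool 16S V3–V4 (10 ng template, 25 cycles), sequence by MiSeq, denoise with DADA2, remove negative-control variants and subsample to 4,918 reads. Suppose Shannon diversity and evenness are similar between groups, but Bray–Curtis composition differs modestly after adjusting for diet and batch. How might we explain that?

I first ask whether 4,918 reads could hide a diversity difference. A variant at 0.1% abundance yields about five reads and is detected over 99% of the time, whereas one at 0.01% is usually missed. That loss wouldn't cancel if one group had more rare organisms, so I wouldn't claim equal total richness. But Shannon diversity and Bray–Curtis depend mainly on commoner variants, which this depth captures well. Evenness is somewhat more sensitive through its richness term, but a substantial hidden difference seems unlikely.

Next I wonder what else separates the groups. Shared amplification biases and a common contaminant filter can distort abundances, but should not create a group difference by themselves, especially with batch accounted for. Delivery mode, antibiotics and family circumstances can track breastfeeding, however, and could contribute to a modest effect, so I would treat this as an association. I would also check dispersion, since a more variable group can influence a Bray–Curtis test.

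The two findings are compatible. Shannon diversity and evenness ignore which organism holds which abundance, while Bray–Curtis compares them variant by variant. If I swap the abundances of a Bacteroides and a Prevotella variant, diversity stays identical while composition changes.

I would explain that breastfeeding duration is associated with a modest shift in which bacteria are relatively abundant at six years, within similarly diverse and even communities. A lasting influence on early colonization is plausible, though unproven. I would report the adjusted variance explained and identify the taxa contributing to the shift.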